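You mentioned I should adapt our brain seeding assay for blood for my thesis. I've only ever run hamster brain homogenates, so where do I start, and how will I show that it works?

Start by spiking your familiar hamster brain homogenate into normal hamster blood, so you can measure how much sensitivity you lose before using precious samples. Assuming your assay is RT-QuIC, the main job is sample preparation, because blood contains very little seed and strongly inhibits the reaction. I'd begin with plasma, which is easy to store and spike, and bank buffy coat from the same bleeds, since it often carries more natural seeding activity. Use one anticoagulant throughout, such as EDTA or citrate, separate promptly, and freeze single-use aliquots at minus 80.

First, run tenfold brain dilutions to endpoint in buffer and in plasma, with four to eight wells each. Then add a capture step. I'd try iron oxide magnetic beads on about 0.5 mL of plasma, washing them before they go into the reaction, because they're cheap and both concentrate seed and remove inhibitors. Phosphotungstate precipitation is a good alternative for cell lysates, and antibody capture is worth trying if plasma recovery stays poor. Keep your usual reaction conditions initially and change one thing at a time. Spiking a processed negative just before amplification tells you whether a weak signal reflects inhibition or loss during capture.

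To show it works, fix your fluorescence threshold, cutoff time and positivity rule in advance, for example at least two of four wells. Measure the detection limit on three separate days, and run plenty of uninfected blood through the whole procedure to establish the false positive rate. Brain spikes don't behave exactly like native blood prions, so the decisive test is a blinded panel from infected and age-matched uninfected hamsters. About 20 of each is a reasonable start, reporting sensitivity and specificity with confidence intervals. Begin with clinical animals, then try preclinical ones, and fall back on serial PMCA if only spikes amplify.

Ask about archived blood and approvals now, as sourcing may take longest, and keep blood equipment separate from brain work.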